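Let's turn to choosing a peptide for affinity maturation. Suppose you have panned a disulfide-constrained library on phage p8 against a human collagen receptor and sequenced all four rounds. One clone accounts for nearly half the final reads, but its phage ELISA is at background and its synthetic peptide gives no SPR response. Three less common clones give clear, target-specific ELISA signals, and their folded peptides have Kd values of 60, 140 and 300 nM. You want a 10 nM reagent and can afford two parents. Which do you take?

Take the 60 and 140 nM binders, provided both are practical to make and bind a site that suits your purpose.

Some of you will hesitate to leave the abundant clone behind, and there are campaigns where you would be right. When even the best hits bind at tens of micromolar or worse, the assays are working near their limits. The many peptide copies on p8 can keep a phage attached through selection even though neither ELISA nor SPR detects its binding. A clone that rises early and dominates then deserves a provisional place beside the best confirmed hit, because it may have more room to improve.

But look at our units. We already have three nanomolar peptides, and the best needs only a sixfold gain. Whether the abundant clone binds feebly or simply grows well, we have little reason to spend a library finding out.

So proceed as usual. Move your two parents to monovalent p3, check that they give a signal, softly randomize their binding loops, and select with increasing stringency. Then measure several descendants as folded synthetic peptides by SPR.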